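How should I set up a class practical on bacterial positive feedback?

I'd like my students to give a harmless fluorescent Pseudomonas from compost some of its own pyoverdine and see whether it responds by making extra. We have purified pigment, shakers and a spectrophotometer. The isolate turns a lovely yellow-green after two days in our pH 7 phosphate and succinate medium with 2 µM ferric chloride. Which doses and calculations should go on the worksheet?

Replace the ferric chloride with fresh 2 µM ferrous sulfate, and add it after the pyoverdine. That lovely color means your untreated cells are already iron-limited. Supplying pyoverdine improves their access to iron, so the class could conclude that feedback is negative even if it is positive. Ferrous sulfate can leave controls almost colorless for two shaken days, without a chelator, even though Fe(II) oxidizes.

Have students put 0, 1, 5 or 10 µM pigment into iron-free medium, where it will be ready to bind iron before it precipitates. During class, dissolve 27.8 mg ferrous sulfate heptahydrate in 100 mL water, filter-sterilize, and immediately dispense 100 µL per 50 mL culture. Let one bench use ferric chloride for comparison. After light inoculation and two days of shaking at room temperature, they should read supernatants in 1 cm cuvettes and calculate:

Net pyoverdine (µM) = A400/0.019 − dose.

Rehearse it first, because support for this recipe is limited to one strain and medium. You want well-grown, pale controls. If they color up, titrate to the least iron that prevents it.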